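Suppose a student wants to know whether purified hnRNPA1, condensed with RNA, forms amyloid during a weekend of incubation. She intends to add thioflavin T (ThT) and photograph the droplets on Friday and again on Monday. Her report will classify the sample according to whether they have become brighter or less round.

**1. If the two sets of photographs look alike, may she report that no amyloid formed?**

No. Purified TIA-1 with single-stranded DNA forms amyloid while its droplets keep their shape and look no brighter. Whether hnRNPA1 with RNA does so isn't established, so she must test her own mixture. A glow would not prove amyloid either, since even fresh TIA-1 droplets take up the stain.

**2. What should she measure?**

She should record whole-sample ThT fluorescence from the moment of mixing, with a dye and RNA blank and, if available, a variant that condenses without making fibrils. For curves that clearly exceed the controls and plateau, she should report the time to half-maximum across independent preparations. She should also examine Friday's and Monday's material by negative-stain electron microscopy.

**3. How should she reach her verdict?**

The photographs can time the process only if she shows that they track an independent measure of fibrils. If fluorescence and electron microscopy conflict, she needs another assay. If the bulk signal rises and new fibrils appear, she should report amyloid, even with matching photographs.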